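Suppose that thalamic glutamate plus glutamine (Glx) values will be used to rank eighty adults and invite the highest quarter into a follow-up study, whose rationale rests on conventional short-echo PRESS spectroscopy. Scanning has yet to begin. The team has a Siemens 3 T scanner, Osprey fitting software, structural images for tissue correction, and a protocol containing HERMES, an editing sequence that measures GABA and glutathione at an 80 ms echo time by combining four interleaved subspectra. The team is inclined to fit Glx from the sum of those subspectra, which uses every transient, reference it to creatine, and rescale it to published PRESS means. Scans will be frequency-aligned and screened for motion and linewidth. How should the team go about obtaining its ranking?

Only the ordering of participants matters here, so rescaling to published PRESS means cannot help. Multiplying every value by a positive constant, or adding one, leaves the same twenty people on top. The question is whether summed HERMES spectra would order people as short-echo PRESS does.

Frequency drift and motion could scramble that order, but alignment and screening deal with much of this. Alignment cannot undo drift in where the editing pulses landed, although that should be modest on a stable scanner. Creatine adds its own variation between people, yet a PRESS creatine ratio would share much of it, so the denominator is unlikely to be the main source of disagreement.

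The Glx signal itself is more troubling. By 80 ms, much of it has decayed, and coupling has reshaped the glutamate and glutamine multiplets differently, changing how well each can be fitted. Individual differences in relaxation also count for more. In half the transients, the GABA editing pulse near 1.9 ppm perturbs the neighbouring Glx resonances, and summing retains those effects. A matched basis set models the average behaviour, but not each person's departure from it. Using every transient reduces random noise without removing these errors, particularly in the thalamus, where iron broadens lines and increases overlap.

Differences in Glx among adults are fairly small, so such errors could rival the spread being ranked. If the methods correlated at 0.5, for illustration, only about half of the selected twenty would also be in the PRESS top quarter. Good fits would give no warning of this, and HERMES data alone could not reveal it.

There is therefore a substantial risk of inviting the wrong people, though its exact size is uncertain, and laboratories report mixed results on how well the two methods agree. Since scanning has not begun, the team should add a few minutes of short-echo PRESS in the same thalamic voxel, with a water reference, and rank all eighty on tissue-corrected Glx from that acquisition. HERMES can stay for GABA and glutathione.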